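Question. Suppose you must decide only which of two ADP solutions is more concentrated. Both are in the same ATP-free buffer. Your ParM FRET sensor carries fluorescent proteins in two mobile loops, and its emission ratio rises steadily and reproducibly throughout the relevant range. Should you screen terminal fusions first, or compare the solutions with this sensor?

Model answer. Fluorescent proteins are sensitive to pH, but the shared buffer removes that worry.

More interesting is the placement of large labels on moving parts, which can hamper the motion being reported. In ParM, double insertion probably disturbs folding or closure, even at sites that accept dyes. A new project should therefore screen circular permutants on the adjacent termini, which can give more hits, probably through fluorophore rotation.

For such interference to mislead us, however, the answer must depend on native affinity or on finding a responsive clone. This sensor may well bind or close abnormally, but its ratio still rises with ADP, so the stronger solution must give the higher ratio. Use the existing sensor. Add equal amounts to replicate aliquots of each solution, record both emission peaks, and rank the solutions by their mean ratios.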